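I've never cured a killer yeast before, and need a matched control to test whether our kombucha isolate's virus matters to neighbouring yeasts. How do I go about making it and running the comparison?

I'd cure with low-dose cycloheximide, but first identify the species and confirm that it carries viral dsRNA, because many kombucha yeasts have chromosomal toxins that can't be cured. In Saccharomyces, expect a helper band near 4.6 kb and a toxin-encoding M band around 2 kb.

Grow a light inoculum in YPD with 0.1, 0.25, 0.5, 1 and 1.4 µg/mL (about 5 µM) cycloheximide for three to five days, alongside an untreated culture. Plate from the highest dose that grows, then screen 50 to 100 colonies on a sensitive lawn, using methylene blue agar at pH 4.6 and 20 °C. For resistant yeasts such as Brettanomyces, try passaging near the maximum growth temperature instead, or use ribavirin.

Restreak non-killers twice and confirm loss by dsRNA gel and RT-PCR. Check the helper too, as it often stays, in which case you're testing only M. Freeze three independently cured clones plus a treated clone that still kills, and check for normal growth, including on glycerol to exclude petites.

Then grow each neighbour alone, with the parent and with each clone, starting 1:1 at about 100,000 cells per mL each, in triplicate. Count on differential agar at days 0, 1, 3 and 7. Run this in both buffered medium and sterile sweet tea at kombucha pH, since the toxin may be inactive in the more acidic brew.

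Counts can miss a neighbour that elongates without dying, though how common that is remains unknown. Before concluding there's no effect, spot the parent and cured clones on each neighbour's lawn and watch for white, raised halos for about two weeks. Halo or not, compare the proportion of elongated cells beside each spot and in distant lawn. Starvation also causes elongation, so credit the virus only if the cured clones don't trigger it.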